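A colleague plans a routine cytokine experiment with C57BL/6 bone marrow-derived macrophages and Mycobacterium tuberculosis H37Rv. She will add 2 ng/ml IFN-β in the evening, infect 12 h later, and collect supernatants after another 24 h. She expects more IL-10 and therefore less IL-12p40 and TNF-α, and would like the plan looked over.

The evening dose changes the prediction. IFN-β lowers IL-12p40 and TNF-α when given at infection, but an 8 or 12 h lead raises them, TNF-α more weakly. IL-10 rises either way, so it cannot tell her which direction to expect. The cause of the reversal is unsettled.

She should dose separate wells 12, 8 and 0 h beforehand, handle their medium identically, and infect them together. At 24 h, she should compare each schedule with its infected vehicle control. For her evening wells, she should predict higher IL-12p40.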